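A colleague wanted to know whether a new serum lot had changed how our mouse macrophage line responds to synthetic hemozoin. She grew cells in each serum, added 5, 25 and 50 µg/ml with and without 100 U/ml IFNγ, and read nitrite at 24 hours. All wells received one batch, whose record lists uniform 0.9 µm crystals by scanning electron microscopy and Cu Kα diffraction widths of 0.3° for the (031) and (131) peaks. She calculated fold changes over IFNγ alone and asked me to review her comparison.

The response to a given mass of synthetic hemozoin depends on the size of its crystals. Hurried, unstirred precipitation favors clumps of crystallites around 0.1 µm across. In a mouse macrophage line, these can roughly triple IFNγ-induced nitric oxide where parasite-sized crystals would double it. That becomes a concern when a batch is unmeasured or has only an infrared spectrum behind it.

Her batch record settles the matter. Uniform 0.9 µm crystals with narrow diffraction peaks are what a controlled synthesis should give, and both serum groups received the same material. She has no reason to remake it or adjust her numbers.

Her analysis should go ahead as it stands. Within each serum, divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone, confirm that crystals alone leave nitrite at baseline, and compare the ratios at each dose across independent experiments.

A claim about natural pigment would need a direct comparison, since that material can be more stimulatory than synthetic hemozoin. Her question concerns only the serum, so I approved the analysis.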